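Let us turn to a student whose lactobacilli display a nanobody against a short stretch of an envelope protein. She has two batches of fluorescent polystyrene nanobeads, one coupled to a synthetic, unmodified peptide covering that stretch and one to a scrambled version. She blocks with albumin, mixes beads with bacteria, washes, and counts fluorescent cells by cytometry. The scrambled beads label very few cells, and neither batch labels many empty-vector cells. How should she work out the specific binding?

Ask first what is on the control particle. Enveloped particles made in mammalian cells carry host glycoproteins, which probably engage bacterial lectins. With those, an Env-deleted control can exaggerate background, and you would add a competing sugar. Her beads are plastic and peptide, with no glycans for a lectin to hold. She can therefore proceed in the ordinary way. She keeps her albumin buffer, uses equal bead numbers, and subtracts the scrambled-bead percentage from the target-bead percentage, reporting the empty-vector results beside that difference.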